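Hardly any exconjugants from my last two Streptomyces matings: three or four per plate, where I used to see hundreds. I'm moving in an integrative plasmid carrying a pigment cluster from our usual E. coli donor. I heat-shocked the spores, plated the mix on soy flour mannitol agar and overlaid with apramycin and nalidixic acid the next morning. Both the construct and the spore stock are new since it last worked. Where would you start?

I'd start with one crossed mating: the new construct and a plasmid that worked before, each into the new spores and the old stock (or a colleague's proven one). Failure will follow the construct, the spores or neither.

1. The construct is my first bet, since large clusters transfer less efficiently and can rearrange or be toxic. Digest plasmid recovered from the actual donor. Use fresh transformants, maintain selection for the helper, harvest at an OD600 of 0.4 to 0.6 and wash twice to remove antibiotics. If the plasmid is intact, scale up five- to tenfold. If exconjugants are sickly or carry deletions, try an inducible promoter or another host.

2. The spores may be sparse or heat sensitive. Plate dilutions before and after heat shock, and aim for about 100 million viable spores per mating. If 10 minutes at 50 °C kills many, try 45 °C or harvest again from a fully sporulated lawn.

3. If every combination fails, check that the agar contains 10 mM magnesium chloride, remake the antibiotics and overlay at 16 to 20 hours.

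Meanwhile, restreak the colonies you have on apramycin and nalidixic acid, and check the integration junction and several points across the cluster by PCR. If you only need the strain, three independent, correct clones are enough.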